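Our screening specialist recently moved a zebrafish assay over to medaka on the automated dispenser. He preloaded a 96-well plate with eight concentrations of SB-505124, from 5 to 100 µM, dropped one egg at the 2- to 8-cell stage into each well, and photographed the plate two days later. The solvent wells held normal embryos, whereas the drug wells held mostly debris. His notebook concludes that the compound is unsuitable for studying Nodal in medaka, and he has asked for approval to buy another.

The purchase is premature, because this plate varied concentration while giving every embryo the same unsuitable start. Preloading meant that exposure began during cleavage. That works for zebrafish, but medaka that meet SB-505124 before the blastula stage can disintegrate, for reasons that remain unknown. Debris in drug wells beside healthy controls should prompt a check of dosing stage before any verdict on the compound.

The run should be repeated with the eggs going in first and the drug following hours later.

1. Tease the eggs apart with forceps, without removing their chorions.
2. Plate them in inhibitor-free medium (17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4) and hold them at 28 °C.
3. Begin inspecting about six hours after fertilization. Release the plate to the dispenser when the embryos are blastulae, at stages 10–11, and skip wells with younger ones. Do not let the plate sit in a queue until gastrulation, when Nodal will have acted.
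4. Dispense to 7.5 µM and leave the drug in. Multiplying well volume by the ratio of target to stock concentration gives 150 nL of 10 mM stock for 200 µL. Match the solvent in control wells. The tough chorion does not call for the zebrafish dose of 50 µM.
5. Acquire images at 28 °C every 5 minutes between roughly 8 and 45 hours after fertilization. Yolk, oil droplets and filaments will hide much of the effect until late segmentation.
6. Record whether each embryo is intact, and separately whether it shows somite loss, severe central nervous system defects or cyclopia.

This is a working condition with a narrow evidence base, and his strain and smaller wells may shift it. The dispenser makes checking easy: he can assign starting stages to rows and concentrations to columns. He should adopt the stage that preserves survival and the lowest dose that gives consistent defects.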